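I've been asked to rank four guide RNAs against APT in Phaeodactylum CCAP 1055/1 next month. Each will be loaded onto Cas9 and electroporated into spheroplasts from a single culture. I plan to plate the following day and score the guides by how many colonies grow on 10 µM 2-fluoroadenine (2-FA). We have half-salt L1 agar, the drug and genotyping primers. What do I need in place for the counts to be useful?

The plate recipe comes first. If I use 2-FA alone, I should expect to lose nearly all the resistant colonies, and I could end up ranking good guides on a few stragglers. I need 5 µg/ml adenine in the agar.

My instinct would be to leave it out. Knockouts lack the enzyme that salvages adenine, and wild type hardly grows at that concentration. But neither fact tells me how a cell edited yesterday will fare on 2-FA, and adenine greatly raises the colony yield.

Here is my order of work.

1. I'll pour one batch of half-salt L1 agar with 10 µM 2-FA and 5 µg/ml adenine, so all four guides face identical selection.
2. I'll electroporate equal cell numbers with equal amounts of each ribonucleoprotein, and include a guide-free control.
3. I'll recover each sample without selection in 10 ml of L1, choosing one time between 16 and 24 hours for all of them.
4. I'll spread equal fractions of each culture and grow the plates at 18 °C with 16 hours of light a day.
5. After about two weeks, I'll count the colonies and divide by the number of cells plated.
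6. I'll genotype both APT alleles in several colonies per guide by allele-specific PCR and sequencing. An allele that gives no readable result goes down as unconfirmed.

If the guide-free control grows or the colonies prove unedited, I'll look at the 2-FA batch and my plating density. If every plate is empty despite the supplement, I'll turn to delivery and viability.

Provided the control stays clear and the genotypes confirm editing, I can rank the guides by their counts. My first job is to make the adenine stock and write it into the plate recipe.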